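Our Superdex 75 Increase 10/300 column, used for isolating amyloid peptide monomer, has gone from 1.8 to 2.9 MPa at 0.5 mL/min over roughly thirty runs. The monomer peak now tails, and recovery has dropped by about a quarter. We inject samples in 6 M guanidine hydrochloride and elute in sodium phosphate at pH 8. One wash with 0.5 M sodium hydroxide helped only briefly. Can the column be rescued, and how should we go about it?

Yes, it can probably be rescued. The likeliest cause is aggregated peptide on the top filter and the first few millimetres of resin, deposited as it separates from the guanidine. Brief relief with hydroxide fits that. A compressed bed could also explain the tailing. First run the system without the column to exclude blocked tubing or an inline filter, and look for a gap or discolouration under the top adaptor.

Clean with reversed flow at 0.1 to 0.2 mL/min, straight to waste and within your column's pressure limit. Use one column volume, about 24 mL, of 6 M guanidine hydrochloride and leave it for a few hours. Follow with two volumes of water, one of 0.5 M sodium hydroxide, two of water, and buffer until the pH returns to normal. If the pressure stays high, replace the top filter. For stubborn deposits, try 1 mg/mL pepsin in 0.1 M acetic acid with 0.5 M sodium chloride overnight at room temperature, then rinse and repeat the hydroxide wash to clear the enzyme. As a last resort, remove the top 2 to 3 mm of resin. Close any gap by lowering the adaptor.

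Check the result with 100 µL of 2% acetone, comparing plate count and symmetry with the column specification, then measure recovery from a known peptide load. If acetone still tails after cleaning and adjustment, the bed is damaged and I'd replace the column. If only the peptide tails, suspect remaining deposits or incompletely dissolved sample. Before trusting the monomer, compare its aggregation half-time with earlier batches, because a fouled column can shed seeds.

To prevent a recurrence, allow the peptide to dissolve fully in guanidine, spin it at about 20,000 g for ten minutes and leave the bottom few microlitres behind. Inject 1 mL of guanidine after each session and clean with hydroxide every five to ten runs.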